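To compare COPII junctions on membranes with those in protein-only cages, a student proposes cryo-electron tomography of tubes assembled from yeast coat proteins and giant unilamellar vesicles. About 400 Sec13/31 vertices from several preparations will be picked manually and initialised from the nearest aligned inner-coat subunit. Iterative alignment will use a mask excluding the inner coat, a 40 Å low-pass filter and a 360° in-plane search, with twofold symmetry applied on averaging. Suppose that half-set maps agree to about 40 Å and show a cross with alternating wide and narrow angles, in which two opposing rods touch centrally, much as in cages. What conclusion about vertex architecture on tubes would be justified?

A subtomogram average represents a real junction only if its particles have been brought into equivalent orientations. Starting each vertex from the nearest inner-coat subunit raises the possibility that vertices actually differing by 90° would be averaged together, blurring the map and making them all seem parallel.

That would require the alignment to stay trapped near its starting angles. Here the in-plane search covers the full 360°, so a vertex rotated by a quarter turn can find its proper match. The mask also excludes the inner coat, so that lattice cannot hold the vertices in their initial orientations. The starting values mainly serve to establish which way the membrane faces.

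The map itself agrees with this reasoning. A substantial mixture of quarter-turned vertices would superimpose wide angles on narrow ones and touching rods on separated ones, giving a smeared, nearly fourfold cross. Instead, the angles alternate and only one opposing pair meets centrally. Twofold averaging makes opposite arms equivalent, but it does not impose a difference between adjacent arms or require either pair to touch. No cage model was supplied as a template, so the resemblance comes from the tube data.

About 400 vertices from several preparations are a reasonable basis for a map at roughly 40 Å, and the half-set agreement supports its reproducibility at that scale. This is enough to distinguish the paths and overall arrangement of rods hundreds of ångströms long, although individual residue contacts lie well beyond it.

The justified conclusion is that Sec13/31 vertices on membrane tubes have essentially the same overall architecture as those in protein-only cages. At about 40 Å resolution, the average vertex is a twofold junction of four rods, with alternating wide and narrow angles and one opposing pair in contact at the centre.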